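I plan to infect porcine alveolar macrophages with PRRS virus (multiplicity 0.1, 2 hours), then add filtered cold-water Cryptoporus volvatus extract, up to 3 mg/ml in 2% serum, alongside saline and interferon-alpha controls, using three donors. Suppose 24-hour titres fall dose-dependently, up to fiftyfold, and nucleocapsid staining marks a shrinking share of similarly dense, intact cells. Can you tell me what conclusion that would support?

A falling titre could simply mean that the extract damages the macrophages that produce virus. To explain a fiftyfold drop through cell loss, however, most of the productive cells would have to disappear. Here the cells remain similarly dense and intact while the share containing nucleocapsid shrinks. Subtler metabolic stress is not excluded, and a viability assay on uninfected cells would help define selectivity, but nothing described points to toxicity as the main cause.

Extract carried over in the supernatant could also inhibit the titration assay and exaggerate the fall. Serial dilution reduces it greatly by the endpoint, probably by a thousandfold or more at typical titres. Carry-over also cannot explain reduced staining in the original macrophages, so the agreement between the two readouts argues against this artefact.

A crude fungal extract may contain glucans or endotoxin that pass through a filter and stimulate macrophages, inducing an antiviral state or lowering receptor expression. That is plausible, but it would be a route to real inhibition, and it limits only claims about the mechanism or active ingredient. Similarly, adding extract after two hours largely spares the first round of attachment and entry, but at a multiplicity of 0.1, 24 hours allows further rounds. Reduced replication within cells and reduced spread to new cells could both produce this pattern.

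The results would support the conclusion that the extract dose-dependently inhibits PRRS virus multiplication in cultured primary porcine alveolar macrophages when added after inoculation, lowering infectious yield by up to fiftyfold (about 1.7 log units) and reducing the proportion of infected cells without evident cell loss. They would not yet identify the active component, the step affected, whether it acts on the virus or the host cell, or whether it works in pigs.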